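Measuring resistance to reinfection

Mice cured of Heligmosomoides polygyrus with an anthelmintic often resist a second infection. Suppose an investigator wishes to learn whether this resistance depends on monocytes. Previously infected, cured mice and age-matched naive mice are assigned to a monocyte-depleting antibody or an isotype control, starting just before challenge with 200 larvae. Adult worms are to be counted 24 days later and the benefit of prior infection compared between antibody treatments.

Design the experiment so that it still gives an answer if the naive, depleted group is lost. Larvae mature within the intestinal wall and return to the lumen around days 7–9. Unvaccinated mice lacking CCR2, which have few circulating monocytes, can die with intestinal haemorrhage at this stage, whereas their vaccinated counterparts survive and eliminate the worms. An analysis requiring four complete groups may therefore fail weeks before the count.

The evidence is limited, the mechanism is unknown, and the risk with antibody depletion must be checked locally.

1. Pilot depletion in a few naive challenged, immune challenged and unchallenged animals. Immunity does not guarantee safety, since broad phagocyte depletion can make challenge lethal even after vaccination.
2. Settle humane endpoints with veterinary staff. Follow weight, colour, posture and faecal blood closely on days 6–10, and inspect the intestine of each casualty.
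3. If deaths occur, collect the vulnerable group and its comparators on days 5–6. These samples measure establishment and cell recruitment, but precede expulsion. A smaller inoculum across all groups is another option and requires its own pilot.
4. Specify immune depleted versus immune isotype-treated mice as the principal late contrast. Give the difference in burden and its confidence interval. Naive isotype-treated mice demonstrate that the larvae were infective.
5. Calculate protection as 1 − (immune mean / naive mean), saying when the denominator comes from undepleted mice. Test the interaction only when all four groups remain nearly complete.
6. Tabulate survival next to burden. Enter a lost group as unavailable, and flag counts from a handful of survivors as possibly biased.
7. Confirm that the target cells were reduced in the intestine, and search the wall for living worms before declaring clearance.

If both immune groups clear the challenge, resistance withstands the depletion achieved. Macrophages spared by the antibody may still be involved.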